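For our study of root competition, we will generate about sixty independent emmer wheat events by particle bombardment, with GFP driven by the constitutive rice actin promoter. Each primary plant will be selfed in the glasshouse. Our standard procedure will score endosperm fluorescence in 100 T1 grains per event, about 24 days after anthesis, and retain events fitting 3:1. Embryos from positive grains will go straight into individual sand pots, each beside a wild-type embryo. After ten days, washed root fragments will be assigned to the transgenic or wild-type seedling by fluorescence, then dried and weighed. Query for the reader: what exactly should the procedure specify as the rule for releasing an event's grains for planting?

A 3:1 ratio in 100 grains is reasonable evidence of one expressing locus and separates it well from 15:1. Triploid endosperm will vary in brightness with dosage, but that leaves the expected proportion of positives unchanged. Embryo and endosperm ordinarily inherit the same parental alleles, so a positive grain also predicts a transgenic embryo. As a genetic screen, the procedure is sound.

The weakness is that selection uses endosperm, while the measurement uses seedling roots. Bombardment often inserts multiple or rearranged copies at one locus, and expression can depend on tissue, position and silencing. Calling the actin promoter constitutive does not establish its behaviour in each event. An event could segregate perfectly in grain and still produce dark or patchy roots.

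That would affect the two competitors unequally. A transgenic fragment must show a signal to be counted, whereas a wild-type fragment needs only to lack one. Every dark transgenic fragment is therefore subtracted from one plant and added to its neighbour. Total mass is conserved, wild-type controls look normal, and the error reads as a competitive difference. Once the fragments are dried, the assignment cannot be checked by fluorescence.

Root autofluorescence is a lesser concern, since wild-type roots set the background. Missed signal needs intact plants, where attachment establishes ownership. Testing these takes ten days, which can be accommodated by using the earliest spike and planting from later tillers at the usual grain age.

Release an event only if its endosperm fits 3:1 and ten seedlings from positive grains, grown alone in sand for ten days, all fluoresce above wild-type background throughout their washed, intact roots, including laterals. Test the earliest spike and plant from later ones. Root silencing is a risk whose frequency I cannot predict, but across sixty bombardment events I think some failures are likely.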